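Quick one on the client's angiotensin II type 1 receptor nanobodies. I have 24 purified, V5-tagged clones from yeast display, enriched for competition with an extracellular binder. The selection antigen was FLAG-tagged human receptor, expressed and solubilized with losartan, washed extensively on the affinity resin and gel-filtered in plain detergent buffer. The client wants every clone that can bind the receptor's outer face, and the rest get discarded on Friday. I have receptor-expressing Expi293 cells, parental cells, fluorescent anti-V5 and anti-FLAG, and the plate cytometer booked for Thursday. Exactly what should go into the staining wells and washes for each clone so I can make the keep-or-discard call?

Because Friday's discard is irreversible, the error that matters is a real binder looking negative. Staining intact cells tests the outer face directly, and parental cells expose stickiness, but this assumes that the receptor on your cells matches the one the yeast saw.

Your antigen was nominally ligand-free after washing and gel filtration, and losartan is a reversible ligand that may well have left. However, the receptor was made and solubilized with it, dissociation can be much slower in cold detergent, and rebinding on densely loaded resin delays washout. Nothing you describe measured occupancy. If some remained, you could have selected clones that need the drug itself or the loop conformation it stabilizes. Competition with an extracellular binder would not exclude them, and they would look convincingly negative on untreated cells.

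Adding losartan everywhere would create the opposite problem, since clones reaching into the empty pocket could be blocked. Each clone therefore needs both states, with the drug maintained through the washes so that a dependent nanobody does not fall off before reading. That takes 96 wells plus controls.

The remaining worries are smaller. A high nanobody concentration and brief cold washes should preserve weak binders, while cold also limits internalization. Clones that recognize only detergent-exposed or cytoplasmic surfaces are legitimate discards. Anti-FLAG could obstruct binding near an extracellular tag, so its expression check belongs in separate wells.

Stain each clone at 1 µM on live receptor-expressing and parental cells, each with 10 µM losartan or vehicle, in cold PBS/0.5% BSA. Preincubate 30 minutes, stain one hour, wash twice, add anti-V5, and wash twice. Maintain losartan or vehicle throughout, including reading. Run anti-FLAG and no-nanobody wells separately. Keep anything clearly above matched parental and no-nanobody backgrounds in either condition. Losartan dependence is an unproven risk, but plausible enough to cover.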